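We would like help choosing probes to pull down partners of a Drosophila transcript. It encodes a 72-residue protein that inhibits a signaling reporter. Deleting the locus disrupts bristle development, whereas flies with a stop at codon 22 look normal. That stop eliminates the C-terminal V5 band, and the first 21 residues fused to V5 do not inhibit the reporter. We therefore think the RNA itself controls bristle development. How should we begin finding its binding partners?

Before ordering probes, establish that your normal flies lack peptide activity. They may make a working 21-residue peptide that the blot cannot see and that V5 inactivates. This would also explain why only the deletion affects bristles. Such behavior is thinly documented, but you can test it directly.

List the possible products, including those from downstream in-frame starts. Build a null with a stop at codon 2 and those starts removed, changing the RNA as little as possible and confirming its abundance.

Assay this null beside wild type, empty vector and the exact codon 22 allele, all untagged. From normalized reporter signals, calculate (null − mutant)/(null − wild type). Values near zero support lost inhibition, while values near or above one indicate retention. A different tag cannot substitute for this comparison.

Then examine flies carrying the new null. If their bristles are normal, the protein is dispensable there and pursuing the RNA is reasonable. If they are defective, test rescue with the untagged fragment, since the peptide may be the molecule whose partners you need.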